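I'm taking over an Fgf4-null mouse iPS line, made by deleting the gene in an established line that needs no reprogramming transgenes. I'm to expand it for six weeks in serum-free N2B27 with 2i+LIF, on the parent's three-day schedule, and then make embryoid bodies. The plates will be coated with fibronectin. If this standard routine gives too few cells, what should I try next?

The obvious fear with iPS cells is that they still depend on transgenes which then fall silent, but this line doesn't need them.

I'm more interested in the untested assumption behind the routine, that an inhibitor acting downstream makes an upstream deletion harmless. A drug and a deletion needn't remove the same signals, and weeks in a sparse medium can expose differences that a short trial misses.

Fgf4-null mouse ES cells can become severely slow in long-term serum-free 2i+LIF despite MEK inhibition. The cause is unknown, and that is a limited observation in ES cells, so for my iPS line it's only a suspicion. Still, the genotype and medium match. If I read slow growth as faulty reprogramming, I might rederive the line for nothing.

My next move would be to divide the culture between the present medium and the same medium with 10% fetal bovine serum. I'd count both at each passage for several weeks, alongside the parent, and split no more thinly than each had expanded. If the suspicion holds, the cumulative doubling curves should separate in favour of serum. Better yet, I can start that pair now. If serum helps, I'll follow the practice for Fgf4-null ES cells, maintaining them in 2i+LIF plus 10% serum and removing it at least one day before setting up embryoid bodies.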